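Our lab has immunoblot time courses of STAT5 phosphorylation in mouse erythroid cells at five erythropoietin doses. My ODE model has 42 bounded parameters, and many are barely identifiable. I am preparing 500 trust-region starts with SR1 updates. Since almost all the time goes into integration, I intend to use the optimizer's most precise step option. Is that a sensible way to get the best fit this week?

I would use the two-dimensional subspace option. Exact subproblem solutions generally deliver fewer good fits per gradient evaluation, apparently because they act more fully on Hessian errors. SR1's negative curvature is often unhelpful, so do not count on exploiting it.

1. Take the bound-scaled gradient ĝ and Hessian H, and obtain −H⁺ĝ by SVD. When H is indefinite beyond roundoff, substitute its lowest eigenvalue's eigenvector.
2. Minimize the quadratic model within the trust radius over the plane containing that direction and ĝ. Undo the scaling, and let the optimizer handle crossings of your existing bounds.
3. Consider replacing SR1, which often converges quickly to poorer fits. Begin with Gauss-Newton, accumulate BFGS alongside it, and change over for good after 50 straight iterations without a radius change.
4. Before launching all 500, give both solvers the same trial starts, because the advantage has not held in every lab. Compare how many end within two negative log-likelihood units of the pooled best, and that number per gradient evaluation. Keep your original option if it wins convincingly.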